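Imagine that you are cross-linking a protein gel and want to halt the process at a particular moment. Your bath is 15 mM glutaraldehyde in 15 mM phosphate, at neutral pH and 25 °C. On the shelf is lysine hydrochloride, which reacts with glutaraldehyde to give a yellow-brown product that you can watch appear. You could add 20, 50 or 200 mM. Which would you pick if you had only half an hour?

Notice the word "hydrochloride." Every increase in lysine adds salt too, and salt slows this color reaction. In that bath, with no protein present, 50 mM comes first, 20 mM second and 200 mM last. Don't be persuaded by tomorrow's deep color, because the high doses catch up. For a different buffer, you would compare early rates across doses, with a salt-matched control. For this one, expect half an hour to leave about a quarter of the glutaraldehyde, going by solution color. So pick 50 mM, use a stock at pH 7.0, and keep your cross-linking clock running through the quench.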